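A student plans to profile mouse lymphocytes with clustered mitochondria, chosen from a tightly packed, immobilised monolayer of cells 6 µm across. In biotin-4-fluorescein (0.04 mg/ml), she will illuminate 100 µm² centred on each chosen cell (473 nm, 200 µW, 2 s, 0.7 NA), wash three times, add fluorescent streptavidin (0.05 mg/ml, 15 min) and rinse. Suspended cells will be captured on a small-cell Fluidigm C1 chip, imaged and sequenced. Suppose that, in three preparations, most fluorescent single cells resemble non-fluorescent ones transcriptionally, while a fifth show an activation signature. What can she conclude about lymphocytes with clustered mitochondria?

The comparison assumes that fluorescent cells are the chosen cells and non-fluorescent cells are the rest. Transfer of tag during handling is unlikely to upset this much, because the biotin is covalently attached, streptavidin binds tightly and free reagent is washed away. Labelling of neighbours during illumination is a much larger concern.

A circular area of 100 µm² has a radius of about 5.6 µm, whereas a lymphocyte has a radius of 3 µm and covers only 28 µm². In a tightly packed layer, the illumination therefore extends about 2.6 µm beyond the target, reaching nearly to the centres of roughly six neighbours. The dye surrounds all of them, so each illuminated surface can be biotinylated. As a rough estimate, each neighbour receives a third or more of the target's label, which is probably enough to score as fluorescent. Only about one in seven tagged cells might be a chosen cell, or perhaps one in three or four if dim cells are missed.

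This error does not cancel against the non-fluorescent group. It fills the fluorescent group with ordinary cells and makes the two look alike. Imaging on the C1 confirms that a chamber holds one fluorescent cell, but not that it was the target, and three preparations simply repeat the same geometry. The activated fifth is close to the expected share of true targets, so nearly all chosen cells could be activated. It could also represent activated neighbours or background activation.

She cannot conclude that most lymphocytes with clustered mitochondria are transcriptionally ordinary, or that a fifth of them are activated. She has probably profiled targets mixed with a majority of neighbours. She should plate sparsely or confine illumination to a central patch about 2–3 µm across, verify before release that only chosen cells are labelled, and then repeat the sequencing.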